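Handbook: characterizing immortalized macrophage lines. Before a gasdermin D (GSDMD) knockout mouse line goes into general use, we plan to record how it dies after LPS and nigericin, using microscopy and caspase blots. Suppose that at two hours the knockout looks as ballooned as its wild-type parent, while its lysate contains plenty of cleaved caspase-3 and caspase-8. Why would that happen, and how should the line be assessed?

Primary GSDMD-deficient mouse bone marrow-derived macrophages show this same mismatch. They cleave both caspases with either nigericin or ATP, but look necrotic with nigericin and form apoptotic bodies with ATP. Ballooning therefore does not show that knockout and parent die alike. The cause is unsettled: nigericin's osmotic effects might hide an apoptotic shape, or caspase-3 might cause true lysis through gasdermin E. Labs do not all get the same result, and an immortalized line needs its own comparison.

1. Prime both lines with 100 ng/mL LPS for three hours to prepare NLRP3. Add a caspase-3/7 reporter and 0.1 µg/mL propidium iodide (PI) two hours before stimulation, so both are present from the outset.
2. Give separate wells 5 mM ATP or 20 µM nigericin. This matters most, because the trigger can change the shape you score.
3. Keep LPS-only wells for background death. Include ATP wells with an NLRP3 inhibitor, because ATP can shrink and bleb cells independently of NLRP3.
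4. Image from stimulation for several hours, since apoptotic cells also swell and burst eventually.
5. Use signal order only as support. Pyroptotic cells become reporter-positive too, at about the time PI enters. In primary knockouts, expect the reporter to lead by about an hour with ATP but barely with nigericin. It may enter intact cells slowly, so a short lead leaves apoptosis open.
6. Record each trigger separately, because ATP wells cannot explain death under nigericin.
7. Choose the routine assay. Keep nigericin if it gives shrinkage and reporter signal well before PI entry. Troubleshoot priming and detection if neither trigger activates the reporter. Adopt ATP if reporter-positive knockouts swell with nigericin but shrink with ATP, and the inhibitor prevents lasting fragmentation. For any other outcome, leave shape out of the classification.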